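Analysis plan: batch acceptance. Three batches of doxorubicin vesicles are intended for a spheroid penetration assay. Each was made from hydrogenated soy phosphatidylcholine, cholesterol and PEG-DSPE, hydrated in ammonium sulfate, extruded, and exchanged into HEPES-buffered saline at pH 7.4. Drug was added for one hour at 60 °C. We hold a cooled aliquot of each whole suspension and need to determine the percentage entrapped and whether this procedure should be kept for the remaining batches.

We will first separate free from entrapped drug by passing a measured portion of each aliquot through a size-exclusion column. The entire vesicle fraction and an equal portion of unseparated suspension will be dissolved in acidified isopropanol, brought to the same volume, and read near 480 nm against matched standards. Entrapment (%) equals 100 × drug in the vesicle fraction/total drug. Empty vesicles will provide the blank, and drug alone will confirm that the column separates cleanly.

The incubation temperature would need reconsidering if these were Span 60/cholesterol/Solutol niosomes. Those membranes admit doxorubicin at room temperature, and heating appears to drain the ammonium sulfate gradient that draws it in. Our batches, however, are built from hydrogenated soy phosphatidylcholine. This rigid phospholipid generally needs heating to admit drug efficiently, and its cholesterol-containing bilayers retain the gradient during a normal incubation.

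We will therefore keep 60 °C and the neutral buffer. We will report each batch, the mean and the standard deviation, and investigate any batch below our acceptance limit of 90%.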